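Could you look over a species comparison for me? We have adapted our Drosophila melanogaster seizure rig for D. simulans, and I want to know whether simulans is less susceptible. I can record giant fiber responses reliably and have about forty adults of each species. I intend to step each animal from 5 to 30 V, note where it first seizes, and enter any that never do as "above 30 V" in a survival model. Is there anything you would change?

Stepping upward and censoring the non-responders is the usual approach, but it assumes that a failed train leaves the animal unchanged. Weak trains can apparently suppress later seizures, even five minutes on, and more in some genotypes than others. An animal entered as "above 30 V" might have seized at 20 V had that come first. Your most important change is to start some animals high.

First, pilot low and high starts in spare flies. Choose a high start comfortably above typical responder thresholds. If seizures are scarce, try starting higher in fresh animals before lengthening pulses.

Next, randomly halve each species. Give one half 5, 10, 15, 20, 25 and 30 V, and the other 20, 25 and 30 V, adjusted to your pilot. Use 2 s trains of 0.1 ms pulses at 200 Hz, five minutes apart, and stop at the first seizure. Check giant fiber responses with single pulses so that failed preparations are not counted as resistant.

Make the fraction seizing your main outcome, and compare species within each arm by Fisher's exact test. Report first-seizure voltages separately for low-start responders, labeled as a selected subset. The high arm cannot resolve thresholds below 20 V.

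Then calculate D, the simulans-minus-melanogaster difference in fractions with the low start, minus that difference with the high start. Its standard error is approximately √Σ[p(1−p)/n], summing over the four groups with fraction p and size n. Your twenty per group gives a 95% interval near ±40 percentage points, so only large interactions will show.

Fit your survival model only if each species' fractions agree across arms. Resistance in both arms supports lower baseline susceptibility. Resistance only with the low start suggests stimulation history, and a high-start group left mounted for an extra 15 minutes can separate that from elapsed time.

The evidence comes from one laboratory's small samples, so treat this as a check on whether simulans behaves that way at all.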